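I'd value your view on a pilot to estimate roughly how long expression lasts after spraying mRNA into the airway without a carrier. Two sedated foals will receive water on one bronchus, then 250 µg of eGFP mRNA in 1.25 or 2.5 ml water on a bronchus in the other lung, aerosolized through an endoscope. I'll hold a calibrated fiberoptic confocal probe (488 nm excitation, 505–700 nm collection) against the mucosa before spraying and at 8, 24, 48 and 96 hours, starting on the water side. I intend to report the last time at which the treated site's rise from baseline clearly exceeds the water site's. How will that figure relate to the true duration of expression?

The probe sees accumulated eGFP protein, which has a half-life of roughly a day and so lingers after translation stops. Airway elastin also fluoresces in that band, so could it pass for expression? It would have to rise selectively on the mRNA side, and your baseline and water site already account for native fluorescence and the effects of spraying. I'd trust a clear excess.

Your figure is therefore a fair, rough lower bound on how long detectable protein persists, although translation may end earlier. Positive at 48 hours and negative at 96 means the signal faded between two and four days. If it's still positive at 96, report "at least four days."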